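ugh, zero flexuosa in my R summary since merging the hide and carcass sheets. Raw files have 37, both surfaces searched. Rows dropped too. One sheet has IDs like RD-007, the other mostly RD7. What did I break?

Almost certainly the join. RD-007 and RD7 don't match, and both merge() and inner_join() silently drop unmatched rows by default. Your 37 are still safe in the raw files.

Reimport and build the same key in both sheets, using your own column names:

hide$key <- sub("^RD0+", "RD", gsub("[^A-Z0-9]", "", toupper(hide$ID)))

Repeat for carcass, then run dplyr's anti_join(hide, carcass, by = "key") in both directions. Since one sheet is only "mostly" RD7, expect a few oddities to fix. Check for duplicate keys too, as they can multiply rows. With one row per deer, use full_join(). With one row per nodule, add a surface column and stack the sheets with bind_rows() instead.

If the rows return but flexuosa stays at zero, look at the summary step. Adding a hide count to a carcass NA gives NA, which a later sum with na.rm = TRUE discards. Replace those with zero only where they mean searched and nothing found. Then check whether species has split into species.x and species.y, and run table() with useNA = "ifany" to catch spellings your filter misses.

Still short? Follow one known positive deer through each line to see where it vanishes. Once you're back to 37, add a stopifnot() on that total so the next bad merge fails loudly.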